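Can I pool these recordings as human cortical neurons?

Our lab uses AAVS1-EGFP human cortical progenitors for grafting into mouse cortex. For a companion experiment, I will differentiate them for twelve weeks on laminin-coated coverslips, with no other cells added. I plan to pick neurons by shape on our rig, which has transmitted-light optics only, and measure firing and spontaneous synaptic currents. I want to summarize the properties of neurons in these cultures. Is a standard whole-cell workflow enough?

Best answer: Use the standard workflow, and report the results as recordings from cultured human cortical neurons.

Trouble with this reporter arises when fluorescence decides which cells get recorded. In human cortical progenitor grafts in mouse cortex, some human neurons have little or no EGFP, going by histology in which they were seen but not counted. Someone using green to tell graft from host misses those cells and can describe only the EGFP-positive population.

You will choose cells under transmitted light, in a dish where everything comes from the human line. A dark neuron is as available to your pipette as a bright one. Whether EGFP is silenced, patchy from the outset or fading with time, it plays no part in your selection or in identifying the cells.

Here is the workflow:

1. Move a coverslip to the chamber and perfuse it with your usual external solution, keeping the temperature consistent between sessions.
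2. Visit several fields and choose cells with healthy neuronal cell bodies and processes, using the same criteria throughout.
3. Form a gigaohm seal, break in, and note resting potential, input resistance and series resistance.
4. In current clamp, apply a fixed series of steps from a common baseline voltage. Measure spike threshold and the number of spikes at each step.
5. In voltage clamp, hold near −70 mV and record spontaneous currents for a fixed period. Detect events with the same settings for every cell.
6. Apply your preset limits for leak and series resistance drift.
7. Repeat across coverslips and independent differentiations, keeping track of which cells came from each.

Summarize firing and synaptic event rates by differentiation, and present them as properties of morphologically identified human cortical neurons after twelve weeks in culture.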